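Materials that dissolve badly or cling to themselves can show less of an effect when you use more, and I want you to recognise this anywhere.

A plant extract diluted from ethanol into culture medium may make intestinal cells leak at modest doses, yet leave them apparently unharmed at the highest. Possibly the damaging ingredients drop out of solution.

A folded protein, concentrated for nuclear magnetic resonance, may gather into particles so large that its core signals disappear. It then passes for unfolded. Either way, the strongest sample gives a falsely weak impression.

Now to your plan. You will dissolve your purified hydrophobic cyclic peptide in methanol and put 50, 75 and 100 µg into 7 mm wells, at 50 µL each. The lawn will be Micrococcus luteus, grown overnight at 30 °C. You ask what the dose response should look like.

All your doses crowd a greasy compound, so they could all lie past its best response. Your zones, like the leakage or the core signals, could be missing, and you would shelve a real antibiotic.

Don't count on a plateau. A hydrophobic peptide's zone can peak near 5 µg and be gone at 50. This rests on one compound, and nobody knows why it happens, so yours may differ. Use 0.05, 0.5, 5, 50 and 100 µg at constant volume. Then fill in twofold steps, and bring me the lowest active, best and highest active doses.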